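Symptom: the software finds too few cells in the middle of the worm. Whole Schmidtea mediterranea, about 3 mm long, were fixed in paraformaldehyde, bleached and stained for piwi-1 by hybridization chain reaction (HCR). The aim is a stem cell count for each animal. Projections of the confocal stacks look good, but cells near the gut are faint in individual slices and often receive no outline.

Soak the bleached worms in DEEP-Clear S1 for 30 minutes at 37°C, then wash before prehybridization. Although made for depigmentation, it markedly improves deep labeling and cell brightness. Proteinase K, the customary remedy, mostly improves penetration and adds nothing to S1. Wash probes out four times for 30 minutes at about 23°C, which gives roughly triple the signal of 37°C washes. Mount in ProLong Glass, since Scale S4 abolishes the fluorescence. Evidence for this ranking is limited, so inspect single deep planes, and use irradiated and no-probe controls to check specificity.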